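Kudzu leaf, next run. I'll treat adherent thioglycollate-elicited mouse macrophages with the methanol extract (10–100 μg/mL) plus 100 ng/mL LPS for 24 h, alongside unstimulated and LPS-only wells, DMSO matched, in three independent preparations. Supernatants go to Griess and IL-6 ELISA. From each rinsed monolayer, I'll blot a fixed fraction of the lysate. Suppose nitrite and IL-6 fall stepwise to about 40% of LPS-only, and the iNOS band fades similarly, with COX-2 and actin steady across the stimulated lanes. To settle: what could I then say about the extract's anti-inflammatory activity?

The obvious reading is that the extract suppresses part of the LPS response in a dose-dependent way. Could it just be killing macrophages? Fewer cells would also give less nitrite, IL-6 and iNOS, but explaining a fall to 40% would take the loss of roughly half the cells or more. Dead cells tend to detach or leak their contents, and I'm loading a fixed fraction of each rinsed monolayer without equalising protein, so that loss would show as fading actin and COX-2. Both hold steady. COX-2 also has to be induced by LPS, so its persistence means the treated cells still responded and made new protein, which argues against general poisoning.

Cell death therefore doesn't explain this pattern. I could say that the extract has anti-inflammatory activity in LPS-stimulated mouse macrophages in vitro, lowering nitric oxide and IL-6 output by up to about 60% over 10–100 μg/mL. Reduced iNOS protein is the likely cause of the lower nitrite, and the effect is selective, since COX-2 expression is spared.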